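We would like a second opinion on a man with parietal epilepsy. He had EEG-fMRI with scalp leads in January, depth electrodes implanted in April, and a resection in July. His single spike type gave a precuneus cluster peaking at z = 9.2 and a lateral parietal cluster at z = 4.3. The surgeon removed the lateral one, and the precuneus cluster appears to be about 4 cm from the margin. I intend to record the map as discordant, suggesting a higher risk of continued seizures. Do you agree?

Confirm on the coregistered postoperative image that the precuneus peak and its cluster lie wholly outside the cavity. If they do, record the map as discordant, as you propose.

Removal of a weaker cluster would change that reading if the fMRI had been acquired with electrodes inside the head. Signal loss around contacts can push the real focus into second place, and such a map warns of failure only when every significant cluster is spared. Your patient was scanned three months before implantation, so his depth electrodes cannot have affected which cluster came first.

His maximum is also clearly dominant. With z1 and z2 as the two highest cluster peaks, high confidence requires 0.025·z1 + 0.080·(z1 − z2) to exceed 0.302, and his values give 0.622.

Write that the dominant response was left in place and that this raises concern about continued seizures. Experience with these predictions varies among groups, so compare the finding with his depth recordings, and check it against his Engel class after at least a year.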